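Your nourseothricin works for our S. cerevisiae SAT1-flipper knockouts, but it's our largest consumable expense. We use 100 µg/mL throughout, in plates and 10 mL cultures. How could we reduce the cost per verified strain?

Start by dropping the 10 mL cultures, which use 1 mg of nourseothricin each. S. cerevisiae carrying the standard MAL2 flipper can grow poorly in selective broth anyway, probably because leaky FLP expression keeps excising the marker. Screen transformants by colony PCR first, then patch only two confirmed clones on selective agar and scrape cells for DNA and freezer stocks. If you currently grow twelve candidates, that saves 12 mg in liquid per knockout. If your strain grows well in selective broth and you need liquid, use 2 mL.

Keep selection for the transformation plates, one purifying restreak, and patches that must retain the cassette. Leave it out of post-transformation recovery, maltose induction and all growth after excision.

Plates are the next saving. A 25 mL plate uses 2.5 mg, so restreak four to six clones per plate in sectors, or use 60 mm dishes holding about 10 mL. To identify excised clones, grow colonies on plain YPD and patch 30 to 50 onto one gridded selective plate, with a matching plain plate.

You may also be able to use as little as 10 µg/mL in YPD agar with this cassette. Test your parent and a flipper strain at 10, 25, 50, 75 and 100 µg/mL, at the cell density of a real transformation, and take the lowest level without background, since extra screening soon cancels the saving.

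Finally, freeze the stock in small aliquots, add it to agar cooled to about 55 °C, and pour only what you'll use within a month.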